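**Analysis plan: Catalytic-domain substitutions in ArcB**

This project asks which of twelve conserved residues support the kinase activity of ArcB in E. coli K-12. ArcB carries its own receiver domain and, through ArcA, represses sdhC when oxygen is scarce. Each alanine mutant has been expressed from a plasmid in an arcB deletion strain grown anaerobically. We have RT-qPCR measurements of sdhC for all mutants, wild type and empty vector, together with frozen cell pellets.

**Basis for the calls.** No residue will be declared unimportant from transcript levels alone. A kinase that has lost much of its activity may still repress sdhC completely, especially if overexpressed. Further qPCR replicates would reproduce the same floor, and immunoblots would establish only that the protein is present. Our primary outcome will therefore be the autophosphorylation rate of purified protein.

**Proteins.** We will blot pellets from repression-defective mutants to check abundance. Mutants that repress normally will be purified first. The reference and all variants will carry alanine in place of the receiver aspartate, preventing onward transfer of phosphate. A negative control will also have alanine at the autophosphorylated histidine.

**Measurement.** A reference time course will define the linear sampling window, since late endpoints can conceal slow rates. Equal amounts of protein will be incubated with [γ-32P]ATP, separated by SDS-PAGE, and quantified by autoradiography and Coomassie staining in at least three repeats.

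**Calculation.** We will regress (label − background) / protein on time and divide each variant's slope by the reference slope. The provisional cutoff is 0.5. This value is arbitrary, and we will confirm that it lies outside the variation among reference preparations.

**Classification.** Both measurements will be reported.

| Repression | Rate | Conclusion |
|---|---|---|
| Defective, protein present | Low or absent | Important |
| Normal | Low | Important, masked in cells |
| Normal | Normal | Unimportant under these conditions |
| Defective | Normal | Unresolved |

Mutants in the last row will be tested for phosphotransfer, phosphatase activity and localization. Any mutant whose confidence interval includes the cutoff will also remain unresolved.

**Contingencies.** Weak variants will undergo size-exclusion chromatography to detect aggregation. If a variant represses in cells but shows no labeling, we will investigate purification damage and assay sensitivity. Normally repressing variants that cannot be assayed will be recorded as sufficient for repression, with kinase contribution undetermined.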